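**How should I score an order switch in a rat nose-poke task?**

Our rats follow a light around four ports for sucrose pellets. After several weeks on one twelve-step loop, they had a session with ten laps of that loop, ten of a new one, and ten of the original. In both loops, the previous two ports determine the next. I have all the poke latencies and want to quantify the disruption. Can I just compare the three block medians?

Those medians may hide much of what you want. If rats adjust during the new loop, their later laps pull its median down. If they then stumble on returning to the original, your reference goes up. The gap narrows from both ends.

Choose your windows now: pokes 3 to 26 of each block are early, and the last 24 are late. The first two cannot be predicted. Then plot median correct latency for all thirty laps and calculate these scores from each rat's window medians:

- Initial cost equals early block 2 minus late block 1. Substitute early block 1 if rats normally start blocks unusually quickly or slowly.
- Adaptation equals (early minus late in block 2) minus (early minus late in block 1).
- Recovery is the change across block 3. Drop its first three laps if you use it to correct for drift, such as satiety.

People seem to start adjusting within two or three laps, but that rests on sparse eye-movement evidence, so check your rats' curve. Give the whole-block score alongside, and prefer it if block 2 is level, since it is less noisy.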